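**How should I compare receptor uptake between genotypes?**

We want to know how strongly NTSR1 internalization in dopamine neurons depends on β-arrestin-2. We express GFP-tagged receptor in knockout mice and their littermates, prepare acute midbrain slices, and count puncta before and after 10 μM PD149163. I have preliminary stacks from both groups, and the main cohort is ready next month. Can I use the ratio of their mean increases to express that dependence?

The usual approach is to recover slices in plain solution and compare the increases, but that assumes both groups begin with their surface receptors intact. Slicing probably releases endogenous neurotensin. Whichever genotype internalizes better could lose more surface receptor before imaging, shrinking its measured response and hiding the difference you want. Subtracting baseline cannot put those receptors back.

Protect both groups with the reversible antagonist SR48692 at 1 μM. Include it for the 30-minute recovery at 33 °C and throughout room-temperature holding. Withdraw it only when a slice enters carbogenated imaging ACSF at 31–34 °C. Record a baseline, add your 10 μM PD149163, and collect stacks at 15-minute intervals for an hour. That dose gives a clear response even with carryover.

Calculate each slice's change from its own baseline before comparing animals. Untreated slices and slices left in antagonist should stay level or decline slightly.

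Evidence for the improvement is limited, so pilot both genotypes with and without pretreatment. Avoid interpreting onset rates, which leftover antagonist could alter.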